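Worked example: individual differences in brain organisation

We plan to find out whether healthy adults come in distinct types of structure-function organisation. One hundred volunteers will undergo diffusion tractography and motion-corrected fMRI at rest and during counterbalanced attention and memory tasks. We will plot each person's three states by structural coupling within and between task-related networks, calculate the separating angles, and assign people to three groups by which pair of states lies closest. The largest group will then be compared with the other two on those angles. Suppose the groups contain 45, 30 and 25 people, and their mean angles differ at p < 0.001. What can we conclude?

I first want to know what this procedure would produce if there were no types at all. Everyone has three states, and one pair must lie closest, so even a single continuous cloud of people gets divided into three groups. Two nearly identical people on opposite sides of a boundary receive different labels, while very different people can share one.

Then I would be comparing those groups on the very angles that defined them. People selected because attention and memory lie closest will have a smaller attention–memory angle, on average, than people selected because another pair does. The selection produces differences comparable to the spread of the angles themselves. With 45 people against 55, a difference of only about 0.7 standard deviations reaches p < 0.001, so measurement noise alone could readily supply the result.

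Could the group sizes tell me more? Against equal thirds, 45, 30 and 25 give a chi-squared of 6.5 on two degrees of freedom, or p of about 0.04. That modestly suggests that one ordering is more common, but a single population whose average triangle is slightly asymmetric would do the same.

I can conclude only that the closest pair of states varied in these measurements, with one pairing seen in 45% of volunteers. The significant angle differences are built into the sorting and provide no evidence for distinct types, or even for stable individual differences. To test for types, I would ask whether the ungrouped data show separate modes or fit a mixture better than a single continuous population, passing simulated data from that population through the same angle calculation and sorting. I would then check that people keep their assignments in an independent scanning session, since real types should be both separated and reproducible.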